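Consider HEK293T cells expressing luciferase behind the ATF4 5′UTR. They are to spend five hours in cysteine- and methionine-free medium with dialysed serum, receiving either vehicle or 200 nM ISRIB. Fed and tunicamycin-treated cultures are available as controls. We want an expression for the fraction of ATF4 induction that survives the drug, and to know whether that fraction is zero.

Calculate the fraction from an endogenous ATF4 blot of these cells at five hours. The reason follows from what each signal contains.

Any reading is a baseline plus an induced part. Let F be the fed signal, S the starved signal and D the starved signal with ISRIB. Induction is S − F, and what survives is D − F, giving

R = (D − F)/(S − F).

Light gives R for luciferase, whereas loading-normalised bands give R for ATF4. Substituting one for the other requires them to be equal. Under ER stress, both are about zero. Under this starvation, the weakly induced reporter gives about zero at seven hours, while protein at five hours stays above zero. Equality under the first stress thus cannot be carried into the second. A small S − F may hide a residual reporter response, but that idea is untested, and timing or cell differences could also be responsible.

Run triplicates, check that S clearly exceeds F, and confirm drug activity by the loss of the tunicamycin response. If the protein's R exceeds zero beyond replicate scatter, report a partial block.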